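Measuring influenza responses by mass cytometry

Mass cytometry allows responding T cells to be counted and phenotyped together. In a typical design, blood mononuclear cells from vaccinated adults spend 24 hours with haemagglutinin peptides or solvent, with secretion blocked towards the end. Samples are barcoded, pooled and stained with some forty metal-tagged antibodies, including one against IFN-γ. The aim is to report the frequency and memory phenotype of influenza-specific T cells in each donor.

The first task is to separate cells that recognised peptide from cells that reacted to their neighbours. IFN-γ released by specific T cells activates mucosal-associated invariant T (MAIT), γδ and NK cells, and after a day these lineages may account for most IFN-γ+ events. This happens in the culture well, so it affects metal and fluorescent detection alike.

Moving directly from CD3 to CD4 and CD8 consequently inflates the frequency, especially for CD8, which most MAIT cells express. It also mixes bystander characteristics into the reported phenotype. The solvent sample offers no correction, as bystander activation requires the peptide response. CD69 offers none either, as both kinds of responder display it.

Where scheduling allows, shorten stimulation to about eight hours. Otherwise, reserve channels for TCRγδ, Vα7.2 and CD161, and work in this order.

1. After normalisation and debarcoding, identify intact, live single cells.
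2. Retain CD3+ events to eliminate NK cells.
3. Set aside TCRγδ+ events.
4. Set aside Vα7.2+CD161-high MAIT cells. Either marker alone would also capture conventional cells. The rarer Vα24-Jα18+ invariant NKT cells may be removed too.
5. Split the remainder into CD4 and CD8 populations, and express IFN-γ+ cells as a percentage of each.
6. Subtract the corresponding solvent percentages.
7. Carry only conventional responders forward into clustering and phenotyping.

For quality control, tabulate IFN-γ+ events by lineage and calculate each donor's response before and after exclusion. Compare MAIT abundance between peptide and solvent samples, because an apparent loss may indicate marker downregulation and incomplete removal.

This behaviour is known from SARS-CoV-2 spike stimulation. It is plausible for influenza, but its magnitude and its onset between eight and 24 hours are unsettled. A pilot at both durations in several donors will show how much it matters before the main samples are committed.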